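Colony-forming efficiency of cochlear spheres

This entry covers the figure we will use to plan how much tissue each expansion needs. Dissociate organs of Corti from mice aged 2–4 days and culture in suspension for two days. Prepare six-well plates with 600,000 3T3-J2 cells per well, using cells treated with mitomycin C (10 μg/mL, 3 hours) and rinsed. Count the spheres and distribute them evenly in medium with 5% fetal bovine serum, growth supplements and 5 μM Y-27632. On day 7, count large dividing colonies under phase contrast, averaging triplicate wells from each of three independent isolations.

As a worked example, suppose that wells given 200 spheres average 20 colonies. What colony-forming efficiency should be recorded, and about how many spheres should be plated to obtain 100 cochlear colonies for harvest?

Each well contains 3,000 feeder cells for every sphere, so even rare feeders that escaped arrest could, in principle, add to the colony count. For that to matter, they would have to divide repeatedly within a week and be mistaken for cochlear colonies. Mitomycin C at 10 μg/mL for 3 hours is a standard, ample treatment that crosslinks DNA and durably arrests 3T3 cells. The feeders remain alive as a background of spread fibroblasts, readily distinguished under phase contrast from the compact epithelial colonies that push them aside. Y-27632 aids survival and attachment but does not undo the crosslinks. The large dividing colonies can therefore be counted as cochlear, with no correction for feeders.

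Colony-forming efficiency is the number of colonies divided by the number of spheres plated, multiplied by 100. In the example, this is 20 ÷ 200 × 100 = 10%. The unit is the sphere, since each contains several cells. Calculate the efficiency from the triplicate average for each isolation, then report the mean and standard deviation of the three isolations.

The number of spheres needed is the target colony count divided by the efficiency, or 100 ÷ 0.10 = 1,000 spheres. Distribute these over five wells at 200 spheres each, keeping the feeder density and medium the same so that the measured efficiency applies. Chance alone will move the total by roughly 10 colonies either way, so fill the sixth well, making 1,200 spheres, if 100 colonies is a firm minimum. To convert this to tissue, divide the sphere requirement by the day-2 yield per organ of Corti from the same isolations.

Record a colony-forming efficiency of 10% per sphere plated, and plan on about 1,000 spheres for 100 cochlear colonies on day 7.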